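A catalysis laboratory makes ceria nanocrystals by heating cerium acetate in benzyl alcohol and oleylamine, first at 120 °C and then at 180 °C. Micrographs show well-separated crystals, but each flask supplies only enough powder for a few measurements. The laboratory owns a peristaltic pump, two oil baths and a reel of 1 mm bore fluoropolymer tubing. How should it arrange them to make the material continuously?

Feed water alongside the precursor and let it boil. Precursor pumped alone clogs hot tubing, whereas steam apparently pushes the reacting organic droplets onward. Join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, followed by 3 m each at 120 °C, at 180 °C and for cooling. Omit a back-pressure regulator, since suppressing boiling may remove the benefit. Secure the outlet in a vented receiver behind a fume hood shield. Expect uniform single crystals, batch-like in shape but larger, at roughly twenty times a small batch's production rate.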